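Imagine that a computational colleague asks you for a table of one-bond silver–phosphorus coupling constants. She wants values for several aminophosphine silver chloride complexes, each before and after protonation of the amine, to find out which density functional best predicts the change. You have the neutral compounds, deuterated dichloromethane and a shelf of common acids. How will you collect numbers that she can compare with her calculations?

Most of you would reach for triflic acid, since it is strong and its anion binds weakly. But there is a silver chloride complex, with a bulky ortho-dimethylaminophenyl phosphine, in which triflic acid protonates phosphorus and throws off the silver. Cooling does not prevent it. Record that phosphorus spectrum without proton decoupling and you get a handsome doublet, and you might send your colleague a P–H coupling.

Cold HCl protonates the same complex on nitrogen and leaves silver in place. That makes it our starting choice, although each of the other ligands must earn its place in the table.

First, measure the neutral complex cold. Next, cool 10 mg in CD₂Cl₂ in dry ice/ethanol and add 1 equiv of 4 M HCl in dioxane. Transfer it to a probe already at −70 °C, and record ¹H and proton-decoupled ³¹P spectra. Some starting complex may remain, so be sure you measure the new signal. If it is shapeless, go to −60 and then −50 °C to look for a broad doublet. Go no further, because the known product is reported to break down slowly above that.

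Now decide what you have. An N–H signal plus new silver splitting is a pass. A phosphorus singlet with a proton doublet of around 500 Hz means silver has gone, and that ligand leaves this procedure.

For confirmation, run a ¹H–¹⁵N HSQC. Then, on a triple-resonance probe, watch phosphorus while stepping ¹⁰⁹Ag decoupling through 650, 800, 900 and 1000 ppm relative to aqueous silver nitrate. Only the ¹⁰⁹Ag half of the signal responds. The known product responds most near 900 ppm, and its precursor near 650.

Finally, what should she calculate? The shifts favour a zwitterion with two chlorides on silver, but neither experiment counts chlorides. Send her only the couplings that passed, with temperatures and a note of whether the silver isotopes were resolved, and ask her to model both the zwitterion and the monochloride cation.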